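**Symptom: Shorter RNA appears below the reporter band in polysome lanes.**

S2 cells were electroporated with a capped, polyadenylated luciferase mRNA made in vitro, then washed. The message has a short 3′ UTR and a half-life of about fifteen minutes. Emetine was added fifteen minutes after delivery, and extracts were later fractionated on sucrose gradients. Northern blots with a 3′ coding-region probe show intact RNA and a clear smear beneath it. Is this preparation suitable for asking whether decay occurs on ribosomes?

**Assessment:** Emetine alone can be inadequate when cells are continuously transcribing an unstable message. Fresh full-length copies then dominate the blot, and it helps to give actinomycin D for about one half-life before arresting the ribosomes.

Here, the reporter arrived as a single dose of RNA. The cells have no template from which to replace it, so the population is already decaying without replenishment. Actinomycin D would have no reporter synthesis to block.

**Action:** Continue with the usual preparation.

1. Treat with emetine at 100 µg/mL for ten minutes, lyse in hypotonic buffer containing 0.2% Triton X-100, and run the cleared extract on 15–40% sucrose.
2. Hybridize separately with 5′ and 3′ coding-region probes. Shortened polysomal species seen only with the 3′ probe are consistent with 5′-to-3′ decay behind ribosomes.
3. In a parallel sample, substitute harringtonine at 2 µg/mL for five minutes. Movement into lighter fractions indicates that the RNA's position reflects active translation.

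If both checks agree, read the smear as evidence of ribosome-associated decay.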